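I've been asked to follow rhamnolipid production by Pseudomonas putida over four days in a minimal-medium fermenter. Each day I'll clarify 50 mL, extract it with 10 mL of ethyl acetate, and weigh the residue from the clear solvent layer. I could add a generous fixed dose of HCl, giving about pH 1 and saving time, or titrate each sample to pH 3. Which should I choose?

Either should drive the product out of the water. But I'll be collecting only part of the tube and making a claim about all of it. If the target gathers somewhere I don't collect, I'll read low, and if that loss varies over time, it will look like biology. Crab hormone-storage organs do this to physiologists: small hormone-rich regions tear away easily around the molt, and incomplete dissection mimics release.

What would I leave behind? The interphase, which can survive centrifugation between the two liquids and probably traps rhamnolipid among proteins. It is heavy at pH 1. The water can be over 98% depleted with only a quarter to two-thirds of the product in the solvent. If protein builds up as the culture ages, I might even see a false plateau.

So I'll titrate. I couldn't have reasoned my way to the number, but in this medium the interphase is slight at pH 3 and larger both at 1 and at 6. I'll set 3.0, undo overshoot with NaOH, shake for 30 minutes and spin. On the first and last days I'll also assay the supernatant and solvent by HPLC, using measured volumes, to learn what share I actually collected.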